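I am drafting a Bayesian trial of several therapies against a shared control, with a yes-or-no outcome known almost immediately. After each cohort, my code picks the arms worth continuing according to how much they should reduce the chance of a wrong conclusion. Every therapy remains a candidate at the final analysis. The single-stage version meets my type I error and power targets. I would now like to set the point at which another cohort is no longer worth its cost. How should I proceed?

Size your first stage before touching that threshold. Simulate the null with dropping enabled and full enrolment, adding one cohort to the first stage until familywise error meets your target. Your single-stage check is insufficient because expected-loss dropping alone can add false positives. A plausible but untested explanation is that arms leave recruitment with misleading estimates that still count.

Next, check power. Then replay your null and alternative trials across thresholds, stopping when the best expected gain is no greater than the threshold. Keep the largest meeting both targets, and validate it independently.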